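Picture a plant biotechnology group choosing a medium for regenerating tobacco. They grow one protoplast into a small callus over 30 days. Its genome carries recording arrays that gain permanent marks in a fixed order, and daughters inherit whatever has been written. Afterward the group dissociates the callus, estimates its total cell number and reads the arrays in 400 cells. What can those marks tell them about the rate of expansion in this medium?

Growth is read from when lineages split, so everything depends on dating the tree. Let the relationships and dates be inferred together, as SciPhy does, starting at a fixed origin of 30 days, with a rate for each array and unequal mark probabilities.

Why not keep a quick UPGMA tree and have the editing model supply just the dates? Because that can inflate growth more than twofold. Think about an ancestor: it can hold only the leading marks common to all its descendants. One stranger in the family makes it look almost blank, and therefore early. That explanation is untested, and the error's size in plants is uncertain.

Short of computing time? Take an order-aware UPGMA tree, stretch it uniformly to a height of 30 days, and fit birth, death and sampling without moving any dates. Be wary if arrays filled early or editing speed changed.

Leave the sampled fraction free, since imposing the counted value can distort growth too. Finally, take r, birth minus death, and ask whether exp(30r) resembles the callus's cell number and ln(2)/r is a believable doubling time.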